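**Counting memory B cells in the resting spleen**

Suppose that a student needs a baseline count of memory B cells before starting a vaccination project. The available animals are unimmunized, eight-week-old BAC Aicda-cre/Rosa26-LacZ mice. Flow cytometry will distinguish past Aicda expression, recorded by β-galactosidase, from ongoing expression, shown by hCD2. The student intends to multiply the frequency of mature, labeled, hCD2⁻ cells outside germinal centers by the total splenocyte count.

This calculation counts cells with a recombined reporter, which need not be memory cells. In this strain at this age, recombination begins before maturity, and the splenic T2 population carries the label at about the mature population's rate.

Because findings differ among laboratories, begin with a local measurement. Use about three unimmunized animals matched for driver, reporter and age, and define positivity against a littermate lacking Cre. Determine the labeled proportions of germinal center cells, CD93⁺ T2 cells (b) and mature, hCD2⁻, non-germinal-center cells (f). If b were 6% and f were 8%, b/f would suggest that three quarters of the labeled mature cells were marked during development, although this rough estimate has not been validated.

Negligible T2 labeling, together with good germinal center labeling, justifies the original count. When b approaches f, a second criterion is required. A sensible first choice is surface IgG or IgA or, among IgM⁺ cells outside the marginal zone gate, CD73, CD80 or PD-L2. Base the count on labeled cells meeting that criterion, accepting that some memory cells may be missed.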